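A microbiologist naturally assumes that ethanol removes the same share of stain from every bacterial film. Treated films, however, can retain more than controls, possibly because their cells attach more densely. The extracts then look alike despite a real difference in staining.

A parasitologist may similarly expect worms beneath a deer's skin to come away with the hide. One Onchocerca species does, but another mostly remains over the back muscles and escapes the survey. Both methods mistake what comes off for what was there.

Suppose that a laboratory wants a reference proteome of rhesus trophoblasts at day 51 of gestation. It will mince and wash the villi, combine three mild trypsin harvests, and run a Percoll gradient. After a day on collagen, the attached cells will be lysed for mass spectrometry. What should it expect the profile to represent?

Collection again depends on detachment, so loosely held populations will be overrepresented. The three harvests are equivalent to the ethanol or the hide, and the residual villi to the stained vessel or the carcass. Here, about half the early cells carry both cytokeratin 7 (CK7) and vimentin. Their identity is unknown, yet their proteins would enter the reference as typical of trophoblasts.

The desired CK7-positive, vimentin-negative cells come mainly from rounds 4–8, perhaps because mild trypsin reaches them slowly. Evidence is confined to one laboratory, but expect over 90% purity and minimal stroma after Percoll and plating.

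Whereas a census needs both fractions, this job needs only the later one. After the first 50 minutes of digestion, collect five half-hour rounds in 0.2% trypsin at 37 °C with agitation. Add serum to 10%, pool, filter, separate and plate. Submit the lysate once a parallel well shows at least 90% CK7-positive, vimentin-negative cells.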